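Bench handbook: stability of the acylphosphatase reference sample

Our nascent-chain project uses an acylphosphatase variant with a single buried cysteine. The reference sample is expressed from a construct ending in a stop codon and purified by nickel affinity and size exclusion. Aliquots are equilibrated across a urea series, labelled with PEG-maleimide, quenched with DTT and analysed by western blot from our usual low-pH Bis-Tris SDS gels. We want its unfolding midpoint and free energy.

These data arise because unfolding exposes the cysteine, and the attached PEG moves that molecule into a slower band. When a chain is still joined to tRNA, prior incubation at intermediate urea concentrations can also make it run faster, which calls for RNase A controls and lane-by-lane assignment. This sample is a released, purified protein with no tRNA, so ordinary quantification is appropriate.

1. Identify the unlabelled and labelled bands and place a level row of boxes over each. Urea history is not expected to alter their positions, and an RNase digest would add nothing.
2. Subtract background and calculate f = labelled/(labelled + unlabelled). Use an exposure in the linear range, because saturation distorts the ratio.
3. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], where a is the folded baseline, b the amplitude, C the midpoint and m the denaturant dependence. Use the whole transition, since there are no ribosomes to dissociate.
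4. Report C and the unfolding free energy, mC. Compare them with circular dichroism to confirm that labelling reports the folding equilibrium.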